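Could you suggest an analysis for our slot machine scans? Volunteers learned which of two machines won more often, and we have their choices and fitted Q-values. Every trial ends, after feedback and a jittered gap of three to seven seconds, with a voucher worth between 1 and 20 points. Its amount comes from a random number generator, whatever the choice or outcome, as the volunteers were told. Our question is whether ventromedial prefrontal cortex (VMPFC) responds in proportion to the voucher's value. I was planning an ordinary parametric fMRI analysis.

Give the voucher its own onset regressor and modulate it by the mean-centred number of points. That coefficient answers your question, so the ordinary analysis is right.

Value effects in VMPFC need more care when the predictor is the learned value of the chosen option. That value rises with confidence in the choice, and separating them takes trial-by-trial ratings. Your voucher amounts are drawn independently of choices and outcomes, so they have no systematic link to how sure anyone felt. You can use the scans you have without collecting ratings.

Model the machine display, button press and feedback as separate events, with chosen value, response side and prediction error as their respective modulators. Here they serve only to absorb earlier activity, and your jittered gap helps separate that activity from the voucher response. Convolve the regressors with the haemodynamic response function and add the usual motion terms.

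Finally, average each volunteer's voucher coefficient within a VMPFC mask chosen independently of these data, and run a one-sample t-test. A reliably positive slope supports your conclusion that the response scales with voucher value.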